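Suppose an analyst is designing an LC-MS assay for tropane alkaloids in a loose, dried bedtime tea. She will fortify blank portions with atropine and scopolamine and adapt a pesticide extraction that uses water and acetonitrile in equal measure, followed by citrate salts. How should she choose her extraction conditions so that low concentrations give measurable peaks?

A spike's peak area is proportional to the amount added, times the fraction surviving preparation, times ionization efficiency. Water could lower either of the last two terms. Whichever it affects, their product is smaller in herbal tea with her planned mixture than with acetonitrile alone.

Native alkaloid brings in another multiplier, the fraction released from tissue, which spikes cannot measure. She therefore needs otherwise identical wet and dry extractions of both fortified and naturally contaminated tea. It follows that she should start dry and hydrate only if that comparison supports it.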